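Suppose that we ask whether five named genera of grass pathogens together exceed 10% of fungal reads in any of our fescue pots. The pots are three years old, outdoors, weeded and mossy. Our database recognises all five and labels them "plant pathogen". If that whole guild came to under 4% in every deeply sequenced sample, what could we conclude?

Read shares are often poor guides to biomass, but this question concerns only reads. The guild does, however, contain more than the target, and such totals run high, much as absorbed fat raises the pollutant reading from a silicone sampler. A probable moss parasite can dominate the guild despite weeding, so explaining a treatment effect calls for checking hosts and refitting without the dominant taxa.

To mislead here, extra reads would have to reverse the decision. They can only raise the total, and all five genera are included within it. Removing moss parasites would leave the figure still further below the limit.

Use the ordinary guild sum as it stands, and conclude that the five genera make up less than 10% of reads in every pot.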